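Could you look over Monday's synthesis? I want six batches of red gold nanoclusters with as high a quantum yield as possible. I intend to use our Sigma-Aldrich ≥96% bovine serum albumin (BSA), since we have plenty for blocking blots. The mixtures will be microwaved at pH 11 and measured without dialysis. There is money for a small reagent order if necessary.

Spend that money on defatted ≥98% BSA and palmitic acid. Your blocking grade gives roughly 30% lower quantum yield than non-defatted ≥98% BSA, which is what I would buy for use without additions. For the highest yield, though, supplement the defatted protein: six equivalents of palmitic acid lift its yield by about a quarter.

1. Make your aqueous solutions in deoxygenated deionized water, and dissolve palmitic acid in ethanol at 15 mg/mL.
2. Add 62 µL of that stock to 1 mL of defatted BSA at 40 mg/mL. If you forget, adding it immediately after synthesis works equally well.
3. Stir vigorously with 1 mL of 10 mM chloroauric acid for 90 seconds.
4. Add 0.2 mL of 1 M sodium hydroxide and stir another 90 seconds.
5. Microwave at 150 W for 10 seconds, rest 20 minutes at room temperature, and refrigerate at 4 °C.
6. On day four, dilute to 1 mg/mL protein, excite at 280 nm, and measure the 650 nm band against tryptophan (yield 0.12).

Make all six batches this way.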